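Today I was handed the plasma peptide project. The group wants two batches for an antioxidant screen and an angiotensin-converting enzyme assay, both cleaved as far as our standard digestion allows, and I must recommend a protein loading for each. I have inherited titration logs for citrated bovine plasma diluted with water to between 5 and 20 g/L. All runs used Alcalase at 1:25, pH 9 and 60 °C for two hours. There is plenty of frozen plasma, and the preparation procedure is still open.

The usual approach would be to take the dilute end as full cleavage and screen those digests, but even that end may be about a third short. Small solutes in citrated plasma suppress the measured degree of hydrolysis (DH), and dilution leaves just as much of them per unit of enzyme. The shortfall can approach half at high loading. I could end up crediting loading for activity differences that come from unequal digestion.

I need to fix the substrate first.

1. I will reserve untreated plasma and dialyse the rest cold against distilled water, with a cutoff near 14 kDa.
2. I will keep changing the bath until its conductivity holds near that of fresh water, around 1 µS/cm.
3. I will measure protein afresh. The old concentration will no longer apply, and using it would distort my loadings, doses and DH.
4. I will digest both stocks at 5 and 20 g/L under our standard conditions.
5. I will calculate DH (%) = 100 × V × N / (m × α × h), where V is mL of base, N is normality, m is grams of protein, α is 0.992 and h is 8.3 meq/g.
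6. I will compare levels and slopes, checking the gap by free amino group assay in case the titration is misleading me. A slope that dialysis removes cannot be assigned to protein concentration.
7. I will then stop dialysed digests at a matched DH and compare peptide sizes and both activities, since equal DH need not mean equal products.

Low loading may favour small peptides and angiotensin-converting enzyme inhibition in vitro, while high loading may favour radical scavenging. Support for that is narrow, so my own assays must decide. If the group later chooses to produce batches without dialysis, I must base the recommendation on untreated plasma.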